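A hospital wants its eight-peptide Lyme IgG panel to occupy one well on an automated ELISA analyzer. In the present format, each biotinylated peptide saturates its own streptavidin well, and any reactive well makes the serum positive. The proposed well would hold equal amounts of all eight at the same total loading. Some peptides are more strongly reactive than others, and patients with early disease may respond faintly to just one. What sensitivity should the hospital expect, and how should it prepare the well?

A hasty estimate would credit the new well with every patient detected by any of the eight, and could overstate its sensitivity. To see why, follow how each reading arises.

Let T be the total peptide per well. In the existing panel, a serum meets each peptide at the full amount T, and its best response needs only to clear that peptide's cutoff.

With N peptides sharing a well, each is supplied at T/N. A patient who recognizes one of the eight is now offered an eighth as much target, and the remainder contributes no specific signal. Even for sera recognizing several, the signals typically do not add, and the mixture usually reads below the best peptide alone. We need not settle whether that reflects mere dilution or a loss of two-armed binding, since the same steps follow.

Next consider the cutoff. Negative sera can set a higher one for the mixture. A lower signal may thus face a higher bar, and some positives turn negative.

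Finally, each added peptide reduces every other peptide's share, so the space should go to those that react most strongly. This reasoning supplies no exact sensitivity, and laboratories see anything from gains to substantial losses. The hospital must measure its own.

1. Rank the eight by reactivity, and mix the strongest N at 25/N pmol each per well.
2. Choose about 15 positive sera, including faint and single-peptide reactors, plus negatives.
3. Run them on the mixture and the separate peptides with identical detection.
4. Set each format's cutoff from the negatives at matched specificity.
5. Count the sera that are positive separately but negative on the mixture.
6. Include a moderate peptide only if repeating the comparison shows more positives gained than lost.

If early cases disappear, the hospital should keep eight wells while trying fewer or stronger peptides. If they are retained, it should establish sensitivity on independent sera and put that mixture on the analyzer.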